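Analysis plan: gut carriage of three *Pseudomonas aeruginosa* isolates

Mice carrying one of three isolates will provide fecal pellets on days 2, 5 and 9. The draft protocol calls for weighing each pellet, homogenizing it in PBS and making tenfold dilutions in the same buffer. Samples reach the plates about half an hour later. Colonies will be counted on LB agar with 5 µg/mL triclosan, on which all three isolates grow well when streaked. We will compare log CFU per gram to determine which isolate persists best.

The half hour in PBS comes directly before triclosan selection. That sequence can stop viable, normally resistant *P. aeruginosa* from forming colonies. The shortfall varies with strain and apparently with plating density, so it could create a false ranking that no fixed multiplier would repair. We will therefore plate the PBS dilutions on Vogel–Bonner minimal agar without triclosan, which selects by metabolism. Because the evidence is limited, we will first confirm that each PBS-exposed isolate gives similar counts on this medium and plain LB.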